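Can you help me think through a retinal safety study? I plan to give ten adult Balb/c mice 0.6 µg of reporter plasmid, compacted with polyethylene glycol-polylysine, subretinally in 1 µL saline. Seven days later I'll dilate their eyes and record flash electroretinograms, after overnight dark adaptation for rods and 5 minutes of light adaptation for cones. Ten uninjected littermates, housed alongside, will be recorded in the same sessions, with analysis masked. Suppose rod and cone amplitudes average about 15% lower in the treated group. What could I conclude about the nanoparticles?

A flash electroretinogram sums responses across the retina, so I need to ask what else could reduce the working photoreceptor area. The treated mice receive a needle wound and a retinal detachment as well as nanoparticles, while their littermates receive none of these.

What would I see if the particles were harmless? One microlitre lifts a substantial part of a mouse retina, roughly a third to a half. The bleb usually settles within days, but outer segments can take weeks to recover. If 40% of the retina were detached and still responded a third below normal on day seven, I would get a deficit of about 13%, affecting both rods and cones. Saline alone could therefore plausibly produce the whole result.

I also wonder about light damage in albino mice, but shared housing and recording sessions should expose both groups similarly.

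I could conclude only that the injection and formulation together lowered amplitudes by about 15% at one week, which establishes neither nanoparticle toxicity nor safety. Surgery is my likeliest explanation. I would add a group given 1 µL of subretinal saline by the same surgeon, match bleb sizes, and record at one and about four weeks. A deficit beyond that group's would implicate the nanoparticle preparation.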